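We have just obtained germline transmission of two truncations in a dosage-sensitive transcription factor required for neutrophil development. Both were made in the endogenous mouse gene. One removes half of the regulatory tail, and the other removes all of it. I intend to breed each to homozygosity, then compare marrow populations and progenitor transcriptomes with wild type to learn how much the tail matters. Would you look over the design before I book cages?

The most useful change is to bring in a null allele immediately. A tail can help a factor restrain its own expression, and removing it may leave homozygotes with double or triple the normal protein. That surplus can soften even an obvious neutropenia, and may do so unequally in your two lines. Treat each truncation (Δ) as follows.

First, set up Δ/+ × +/− beside your planned intercross. On average, a quarter of the pups will be Δ/−, with the rest split evenly among +/−, Δ/+ and +/+. Arrange a full knockout too, using a conditional allele if necessary for survival.

Second, quantify the factor by intracellular flow in matched progenitor stages before making libraries. Your antibody must recognise something both truncations keep. Take geometric mean fluorescence and compute R = (mutant − null)/(wild type − null). Elevated mRNA accompanying elevated protein would hint at feedback.

Third, select Δ/Δ or Δ/− for the principal comparison with +/+ according to which R is nearer one. The answer may differ between lines. Roughly doubled protein or more in homozygotes usually favours Δ/−, whereas unchanged protein lets your original design stand. After a slight increase, one copy may provide too little, so add a comparison of Δ/− with +/−.

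Fourth, examine marrow from both mutant genotypes. If reducing the protein deepens the defect while +/− stays close to normal, the homozygotes were probably compensating. Not every endpoint has to respond. Where Δ/− still overexpresses, state that the true defect could be larger.

Finally, establish where the cells arrest before quoting any percentage of the knockout effect. Isolate them with markers independent of the factor and compare genome-wide expression or chromatin. An earlier knockout block inflates the denominator. List knockout-only genes separately, since stage and residual function are both possible explanations.

This behaviour is documented for one factor, and its mechanism is inferred, which is why each truncation needs its own protein measurement.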